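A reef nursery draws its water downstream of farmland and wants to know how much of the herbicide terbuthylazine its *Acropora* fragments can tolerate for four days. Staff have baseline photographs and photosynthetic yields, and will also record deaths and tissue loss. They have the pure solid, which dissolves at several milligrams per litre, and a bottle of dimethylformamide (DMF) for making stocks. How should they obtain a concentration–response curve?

Let seawater dissolve the herbicide, and leave out the DMF. The reason follows from what each reading contains.

Write a spiked fragment's response as B + H + S + I, for background, herbicide, solvent and their interaction. A solvent control gives B + S, so subtraction leaves H + I. The size of I is unknown.

It is tempting to dismiss I when controls look healthy, but an instrument records only some kinds of stress. In *Montipora digitata*, DMF below the customary 100 µL/L can trigger ejection of digestive mesenterial filaments within 96 h, although survival, tissue, colour and yield can appear unaffected at fifteen times that level.

Removing solvent makes both S and I zero. Excess solid drives water towards saturation, so stir the two in glass at test temperature for at least 48 h. Particles would add an uncontrolled dose, so allow at least an hour's settling and collect the central 80%. Dilute with seawater and measure fresh and aged concentrations.

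The DMF evidence rests on one *Montipora* clone. If solvent proves necessary, check your *Acropora* by scoring ejection in solvent and seawater controls.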